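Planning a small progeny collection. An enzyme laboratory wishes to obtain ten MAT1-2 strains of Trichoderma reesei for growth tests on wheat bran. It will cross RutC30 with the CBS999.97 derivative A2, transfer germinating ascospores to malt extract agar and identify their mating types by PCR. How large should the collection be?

A collection is sized by dividing the target by the desired type's frequency among unselected offspring. For MAT1-2 in this cross, that frequency is about one in four, however completely the germinating spores are gathered. Its enrichment among high protein producers starts from this low level and stops short of a majority in the top third.

Twenty isolates, the Mendelian estimate, would thus provide about five strains. Forty provide ten on average, and sixty provide at least ten about 95% of the time at the same frequency. The laboratory should isolate sixty.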